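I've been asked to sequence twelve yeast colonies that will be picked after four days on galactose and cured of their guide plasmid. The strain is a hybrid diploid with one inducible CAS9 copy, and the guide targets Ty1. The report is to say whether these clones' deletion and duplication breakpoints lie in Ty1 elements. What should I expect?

I'll be seeing the winners of a long spell under stress, and winners have often ditched its cause. Yeast hobbled by a split gene can regain the whole protein, probably as recombinants spread. My colonies will mostly have lost CAS9, probably through cutting itself, while carrying about three alterations each, much like pulsed cells.

That would spoil a rate per day, since I wouldn't know when cutting stopped. But I'm only reporting positions in these clones, and losing CAS9 cannot move a junction that has already formed.

I'll sequence all twelve as requested and compare their deletion and duplication breakpoints with the Ty1 map, expecting nearly all to fall within the repeats.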